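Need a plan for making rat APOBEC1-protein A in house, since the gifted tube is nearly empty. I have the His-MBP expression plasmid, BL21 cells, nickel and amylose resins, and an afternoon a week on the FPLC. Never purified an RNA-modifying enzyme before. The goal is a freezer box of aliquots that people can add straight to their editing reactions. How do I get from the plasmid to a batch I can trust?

I would use nickel, amylose and then size exclusion, leaving MBP attached for solubility. Save the remaining gift as your benchmark.

1. Sequence the plasmid and transform fresh cells, using BL21(DE3) for a T7 promoter. APOBEC1 can mutate DNA, so avoid passaging.
2. Grow 2 L with 0.2% glucose to OD600 0.6, then induce overnight at 16 °C with 0.2 mM IPTG and 50 µM zinc chloride. Freeze the pellets until your FPLC week.
3. Lyse cold in 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP with protease inhibitors. Avoid EDTA, which can strip zinc, and RNase A, which carries over.
4. Bind to nickel by gravity, wash with 1 M NaCl to shed RNA, and elute with 300 mM imidazole. Bind to amylose and elute with 10 mM maltose.
5. Next day, run Superdex 200 in RNase-free 20 mM HEPES, 200 mM NaCl, 10% glycerol and 1 mM DTT. Assay fractions before discarding early peaks, since APOBEC1 oligomerises.
6. Snap-freeze single-use aliquots at about 1 mg/mL, or higher if soluble, and store at −80 °C.

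Assay editing overnight at 37 °C in about 20 mM final NaCl, since salt or cooling can make good rat APOBEC1 look dead. Count carryover: this stock adds 20 mM at a tenth of the reaction volume. Salt sensitivity may not apply to every fusion, so check yours at 20, 50, 75 and 150 mM and mark its limit on the box.

Test a thawed aliquot for gel purity, RNA carryover (aim for A260/A280 below 0.7) and RNase activity, using intact RNA under reaction conditions. Heparin chromatography often helps with either contaminant. Finally, titrate against the gift with and without primary antibody, and label the box with the dilution that matches its signal and background.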